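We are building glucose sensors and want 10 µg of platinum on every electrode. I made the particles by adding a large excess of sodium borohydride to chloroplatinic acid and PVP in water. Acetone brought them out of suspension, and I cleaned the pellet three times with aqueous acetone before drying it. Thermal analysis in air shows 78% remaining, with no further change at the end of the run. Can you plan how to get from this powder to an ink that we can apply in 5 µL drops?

Your ink needs 2.0 mg of platinum per millilitre, and the powder mass should come from a direct platinum assay. The 78% is a maximum. Excess borohydride turns into sodium borate, which can follow the particles through aqueous acetone washes and then remain after the polymer burns. Treating it as metal would leave every electrode underloaded. The evidence for this carryover is limited and comes from silver, but the salt forms in the same way here, so check your own material.

1. Send a weighed portion for digestion in hot aqua regia and platinum measurement by ICP-OES. Confirm that it dissolves completely, as nitric acid alone will not do the job. This is the step that fixes your loading.

2. Meanwhile, scan the powder from about 5 to 90° 2θ using copper X-rays. Search below platinum's first reflection, near 40°, for borates. Look also for sodium chloride, since your precursor supplies chloride.

3. Obtain weight fractions for all crystalline phases by Rietveld refinement. Treat them as approximate, because polymer and amorphous salt are missed and platinum's heavy absorption can depress its apparent share.

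4. If the only phases are platinum (P) and the hydrated borate tincalconite (T), estimate the metal fraction as 0.78 × P / (P + 0.69T). The factor 0.69 allows for water lost from the salt. Any other phase that survives heating needs its own term in the denominator.

5. Set the assay beside the residue. If they agree, the residue was essentially platinum. If the assay is lower, request boron and sodium measurements, even if little mass was lost below 200 °C.

6. Remove any salt by ultrafiltration with pure water, then dry and reassay. A drop that simply evaporates will leave its borate on the electrode.

7. Disperse 2.0/w mg of powder per millilitre of ink, where w is the final assayed platinum fraction, and mix well before taking each drop.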